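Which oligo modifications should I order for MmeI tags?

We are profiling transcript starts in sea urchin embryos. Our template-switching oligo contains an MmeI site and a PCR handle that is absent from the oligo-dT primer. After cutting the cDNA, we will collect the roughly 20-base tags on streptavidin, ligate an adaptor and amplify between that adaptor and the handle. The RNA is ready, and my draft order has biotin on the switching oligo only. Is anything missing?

Put 5′ biotin-TEG on the oligo-dT too, and use the same group on your switching oligo. Left bare, the primer can end up in library byproducts, possibly because reverse transcriptase switches templates at its free end. That would happen before digestion, so choosing MmeI should not prevent it. Your beads will catch some poly(A) ends, but these lack the handle needed for exponential amplification. Support is slim and comes from EcoP15I libraries, so try both primer versions on one RNA sample. Compare the fractions of raw reads containing the primer's sequence, searching both orientations.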